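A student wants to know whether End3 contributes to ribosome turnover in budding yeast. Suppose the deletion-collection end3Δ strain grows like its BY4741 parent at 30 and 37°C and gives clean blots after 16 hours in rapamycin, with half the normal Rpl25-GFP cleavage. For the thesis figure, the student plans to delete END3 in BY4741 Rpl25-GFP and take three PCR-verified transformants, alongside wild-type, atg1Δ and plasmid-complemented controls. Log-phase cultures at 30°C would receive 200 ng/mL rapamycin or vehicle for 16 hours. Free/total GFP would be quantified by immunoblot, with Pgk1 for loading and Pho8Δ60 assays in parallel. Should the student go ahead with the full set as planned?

End3 works with Pan1 and Sla1 in actin-dependent endocytosis, and its loss normally causes temperature-sensitive growth. A supposed null that grows like BY4741 at 37°C is therefore unexpected. The collection stock may have acquired a suppressor, or it may not be the labelled deletion. Either would mean that its clean blots and halved cleavage say little about the fresh transformants intended for the figure.

Much of the design is sound. Three independent transformants and complementation address unrelated mutations, atg1Δ establishes autophagy dependence, and Pho8Δ60, in a suitable reporter background, helps separate a ribosome-specific effect from a general autophagy defect. Those controls would reliably assign a phenotype to END3, but they would not show that the phenotype concerns turnover.

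The particular risk is that a true, unsuppressed null tolerates the treatment poorly. Working at 30°C avoids overt heat stress, yet cells with defective endocytosis and cell walls may still grow slowly or die during 16 hours of TOR inhibition. Dead cells would stop delivering ribosomes to the vacuole, while lysis could release free GFP or allow artefactual proteolysis. The resulting change in free/total GFP would be reproducible across transformants and rescued by the plasmid. Pho8Δ60 could fall for the same reason, and Pgk1 normalisation would not establish viability. The only evidence that the mutant withstands this exposure comes from the suspect strain.

Since the transformants are needed anyway, testing them first costs only a few days. The student should make them but hold the full set, and run one small pilot beside wild type, scoring growth at 30 and 37°C and dye-based viability after 4, 8 and 16 hours of rapamycin. If they remain comparably viable at 16 hours, the full experiment can proceed unchanged, whatever their temperature sensitivity. If they do not, all strains should be harvested at the latest time with preserved viability, and the collection strain's twofold effect should be set aside.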